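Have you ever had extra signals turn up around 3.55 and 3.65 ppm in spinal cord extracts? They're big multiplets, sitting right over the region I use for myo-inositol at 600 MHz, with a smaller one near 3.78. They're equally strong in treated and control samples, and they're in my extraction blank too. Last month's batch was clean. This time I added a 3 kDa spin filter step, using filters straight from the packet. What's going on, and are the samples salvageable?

That's almost certainly glycerol from the spin filters. Many ultrafiltration membranes come coated with it to stop them drying out, and it gives two strong doublets of doublets near 3.55 and 3.65 ppm, plus a smaller multiplet near 3.78. Its presence in your blank fits too. To confirm, spin clean buffer through one unwashed filter and compare it with unfiltered buffer, adding a little glycerol if you want a definite match.

The samples are very likely salvageable for myo-inositol without further handling. Use its triplet near 3.27 ppm or its narrow triplet near 4.06 ppm, each representing one proton. I'd start with 4.06, checking for overlap from choline and lactate and for attenuation by water suppression. The 3.27 signal can overlap taurine and needs fitting. Try the same approach on last month's clean spectra to check that it agrees with your usual region, then use it for every batch you compare.

You can also include glycerol in a lineshape fit, but I wouldn't simply subtract the blank, since the amount varies between filters. Treat glycine at 3.56 ppm and anything else under those multiplets as unreliable, and don't report endogenous glycerol. Freeze-drying won't remove it, and refiltering won't either. If the clear resonances aren't good enough, use an enzymatic myo-inositol assay or GC-MS on the remaining extract, with a glycerol-containing blank.

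For the next batch, wash each filter four or five times with ultrapure water, using 0.5 ml per wash for the small units and spinning for about 10 minutes at the manufacturer's recommended speed, typically 14,000 g. Run a filtered blank before committing samples, as traces can persist. Keep the membranes wet until use, then remove leftover water so it doesn't dilute the sample. Add your concentration standard after filtering to avoid losing it. If your extraction already removes protein well, as last month's clean spectra suggest, the simplest fix is to drop the filter step.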